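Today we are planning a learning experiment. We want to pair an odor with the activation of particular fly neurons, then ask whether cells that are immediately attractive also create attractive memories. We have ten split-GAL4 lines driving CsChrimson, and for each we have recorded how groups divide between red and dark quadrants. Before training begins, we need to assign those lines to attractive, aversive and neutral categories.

Assign every category by comparison with a matched empty split-GAL4 control. These flies carry the effector and both hemidrivers without enhancers, yet they can still gather in red light. If yours do, raw scores will make neutral cells look attractive and can put aversive cells at zero. You might then announce that immediate preference and memory disagree, when your categories were simply wrong.

Don't borrow an empty conventional GAL4 stock, because it may lack that attraction. The evidence here is narrow, and there is no standard offset to subtract.

So cross the empty hemidrivers to your effector stock, and run them interleaved with your lines, keeping retinal, rearing and illumination alike. Give each group one score, (lit − dark)/total, averaged across both lighting arrangements. Subtract the control mean from each line's mean. For the standard error, divide each genotype's variance by its number of groups, add, and take the square root.

After correcting for ten comparisons, label reliably positive differences attractive and reliably negative ones aversive. Reserve neutral for confidence intervals inside a margin chosen beforehand, and leave the rest unassigned.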